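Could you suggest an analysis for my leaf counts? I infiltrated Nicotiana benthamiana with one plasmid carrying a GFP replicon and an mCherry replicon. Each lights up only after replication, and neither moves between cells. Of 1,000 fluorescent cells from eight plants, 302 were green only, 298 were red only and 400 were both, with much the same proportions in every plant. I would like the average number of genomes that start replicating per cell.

Compare the two single-colour counts first. When one is much rarer, the colours have founded unequally, which can happen even on a shared plasmid, and assuming 50:50 can halve the estimate. Yours are 302 and 298, and the plants agree, so the usual equal-share conversion is right.

With a double-positive fraction of f = 0.40, the Poisson mean is λ = 4 artanh(f), or about 1.7 founders per cell. The mean per fluorescent cell is λ/(1 − exp(−λ)), about 2.1. Report both, and bootstrap whole plants for the intervals.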